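A fly can climb badly on its first adult day even though its gene knockdown supposedly hasn't begun. The drug-stabilised repressor holding the knockdown back works only partly at 25°C, so damage accumulates during development and passes for rapid adult degeneration.

Likewise, a mouse retina bathed in the usual synaptic blockers can still signal darkness, probably because certain glutamate receptors escape full inhibition. An experimenter who trusts the drugs may attribute that response to another photopigment. In each case, leftover activity acquires a biological explanation of its own.

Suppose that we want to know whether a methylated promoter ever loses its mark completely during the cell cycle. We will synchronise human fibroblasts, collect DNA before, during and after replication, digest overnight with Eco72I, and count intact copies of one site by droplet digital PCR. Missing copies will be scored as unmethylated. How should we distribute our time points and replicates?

Just after replication, only the old strand is methylated. That single mark is our repressor or our blocker, and we are trusting it to hold. If it lets the enzyme through, we will see a dip in intact copies and announce erasure where there was only copying. Denser sampling would make the mistake more convincing.

We have specific grounds for suspicion. On short duplexes, 1.8 units of Eco72I per pmol for 16 hours at 37°C cuts roughly half of hemimethylated DNA, whichever strand is marked, while sparing fully methylated DNA. The genomic figure needs measuring. Before scheduling cultures, put standards in all four methylation states, with this promoter's flanks, through your digest and droplet assay at matched units per site. If the hemimethylated ones are cut, reserve DNA from the replication time points for hairpin bisulfite sequencing, which can show whether both strands really lack the mark.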